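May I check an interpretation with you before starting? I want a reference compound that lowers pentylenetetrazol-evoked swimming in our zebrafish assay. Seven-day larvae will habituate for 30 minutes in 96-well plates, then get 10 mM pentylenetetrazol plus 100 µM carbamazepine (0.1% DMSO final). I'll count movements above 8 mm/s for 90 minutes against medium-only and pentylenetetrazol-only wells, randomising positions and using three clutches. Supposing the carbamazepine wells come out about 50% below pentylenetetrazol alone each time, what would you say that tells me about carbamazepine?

The first ingredient to consider is DMSO, since it accompanies carbamazepine but is apparently absent from the pentylenetetrazol-only wells. To explain the result, it would have to halve a strong convulsant response by itself. At 0.1%, it is well tolerated by seven-day larvae, and its behavioural effects are generally small, so that is implausible. Adding it to the control wells is an easy way to settle the point.

The remaining materials and handling offer little alternative explanation. Carbamazepine at 100 µM is about 24 mg/L, comfortably below its aqueous solubility, and any loss to the plastic would weaken its effect. Neither compound should appreciably shift the pH. Pipetting startles larvae, but does so briefly and in all groups given equal additions, while randomisation spreads temperature and evaporation differences across treatments.

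Carbamazepine itself can do more than suppress seizures. As a sodium channel blocker, it can reduce ordinary swimming, and modest slowing could push movements below the 8 mm/s threshold. This could contribute appreciably to the reduction and would matter for a claim of selective anticonvulsant action, which would need carbamazepine-only wells and a measure of brain activity. The stated purpose, however, only requires dependable lowering of evoked swimming.

The result would therefore show that co-applied 100 µM carbamazepine reproducibly halves pentylenetetrazol-evoked fast movement counts over 90 minutes. Provided pentylenetetrazol clearly raises counts above medium alone, carbamazepine is a suitable reference compound under these conditions.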